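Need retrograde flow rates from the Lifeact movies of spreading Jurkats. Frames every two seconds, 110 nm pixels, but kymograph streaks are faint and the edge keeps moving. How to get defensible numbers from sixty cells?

Use radial kymographs on filtered movies, with slopes measured automatically in the coverslip frame. The moving edge should only determine where you measure. Your sampling is fine: Jurkat lamellipodial flow on anti-CD3 is roughly 0.1 µm/s, or about two pixels per frame.

1. Correct bleaching and any stage drift, using background landmarks. Registering on the cell itself can remove real motion.
2. Choose a 60 to 120 second window at the same stage in every cell, ideally just after the area plateaus, when the edge is quietest.
3. Segment the edge from the unfiltered frames. Then bring out the moving texture by subtracting a rolling temporal mean of about 15 frames and applying a one pixel Gaussian blur.
4. Draw eight evenly spaced lines perpendicular to the edge, each about five pixels wide, and keep them fixed. Analyze a band roughly 0.5 to 2.5 µm behind the edge at each time, since flow slows farther in.
5. Get slopes by cross-correlating successive rows with subpixel fitting, or with OrientationJ in Fiji. One pixel per frame is 55 nm/s, or 3.3 µm/min. Record edge velocity separately, since flow plus edge advance estimates the polymerization rate.
6. Tune on five cells, then freeze the settings and rejection rules, such as a minimum correlation and at least four usable lines per cell. Run all sixty blind to condition and report exclusions.
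7. Validate against hand tracing in ten cells and an image shifted at a known speed with added noise. Check that doubling the subtraction window leaves the rates unchanged, because that filter suppresses slow features.
8. Take one median per cell and compare conditions across independent experiments.

If the streaks remain too faint, try spatiotemporal image correlation spectroscopy with 16 pixel windows over about ten frames, which pools weak texture. If that fails too, record a small validation set by TIRF with sparse, dye-labeled Halo-actin. Lifeact exchanges rapidly and labels too evenly to give good speckles.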